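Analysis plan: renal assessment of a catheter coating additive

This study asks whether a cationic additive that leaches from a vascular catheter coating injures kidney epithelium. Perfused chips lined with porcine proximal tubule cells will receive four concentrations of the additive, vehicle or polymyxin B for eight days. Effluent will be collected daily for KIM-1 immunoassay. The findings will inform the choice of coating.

The primary endpoint will be viability in the chips. KIM-1 will be secondary because it requires expression and shedding, and can remain unchanged at ten times a cell-killing concentration despite a polymyxin B response. Evidence is limited and comes from human cells, so we will compare both endpoints in every arm.

On day eight, chips will receive 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, followed by 10 minutes at 37 °C. Counts from at least three random regions per tubule will give one percentage per chip: 100 × (nuclei − dead cells) / nuclei. Variability between chips will determine group sizes.

Because plastic may retain the additive, LC–MS/MS will quantify parent and metabolites in inlet medium, effluent and lysates. A cell-free chip will estimate losses.

Death above vehicle levels will be classified as injury, whatever KIM-1 shows. "No detectable injury" will require negative marker and direct measures with confirmed exposure. Negative results without confirmed exposure will be classified as undetermined.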